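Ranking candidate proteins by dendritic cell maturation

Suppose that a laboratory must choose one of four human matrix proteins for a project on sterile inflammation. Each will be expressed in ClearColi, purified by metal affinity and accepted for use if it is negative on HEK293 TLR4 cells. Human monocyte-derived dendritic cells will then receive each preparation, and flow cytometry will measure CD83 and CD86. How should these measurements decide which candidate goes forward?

A maturation signal arises from everything in the well, including material carried over from the expression host. ClearColi makes lipid IVA, which does not trigger human TLR4. Nevertheless, its affinity-purified protein can pass a TLR4 test and still raise CD83 and CD86. The rise is much smaller than with ordinary BL21 protein, but a ranking based on it could simply reward the dirtiest preparation. The contaminants have not been identified.

Mammalian expression avoids this background. Where that is impractical, use polymyxin B resin, which strongly reduces the activity seen on sensitive monocytic reporters.

1. Dialyze each protein into phosphate buffer at pH 7.4 with 150 mM NaCl, and reserve an untreated portion.
2. Wash 200 µl of resin twice with endotoxin-free PBS.
3. Add 1 mg of protein in 1 ml, mix continuously for 8 hours at room temperature, and remove the beads.
4. Check recovery and function before committing the batch.
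5. Test both portions on THP-1 NF-κB reporters with added TLR4, MD2 and CD14, using 50,000 cells in 100 µl for 24 hours. Match protein concentrations, since lost sample would otherwise resemble cleanup.
6. Include buffer, lipopeptide and ultrapure LPS controls. Standard LPS is unsuitable because it activates even reporters lacking a TLR4 response.

The choice of reporter is decisive. The engineered cells respond strongly to material that HEK293 TLR4 cells miss, whereas their parent line responds only weakly, despite sensing synthetic TLR2 ligands well.

This behavior is established for one cobalt-purified protein, and the resin's benefit on one reporter clone. Cleanup may be incomplete, and its effect on primary cell responses needs checking directly.

A candidate that is silent untreated, with working controls, needs no resin by this assay. Treat and retest the active ones, then rank all four on dendritic cells. If the leader retains reporter activity, advance it only after a mammalian version confirms the response.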